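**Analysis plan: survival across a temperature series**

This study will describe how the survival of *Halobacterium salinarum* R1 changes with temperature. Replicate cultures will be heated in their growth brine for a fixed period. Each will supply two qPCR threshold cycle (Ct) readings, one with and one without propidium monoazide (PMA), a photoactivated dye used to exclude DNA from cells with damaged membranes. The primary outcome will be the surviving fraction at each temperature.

The customary choice would be to add PMA straight to the brine and amplify a short fragment. In heat-killed R1, this removes too little of the dead cells' signal, inflating low survival values. Salt weakens the dye, but lowering it is insufficient. We will therefore combine reduced salt with both EDTA and a long target.

Pellets will be gently resuspended in 0.5 ml of 2 M NaCl, 25 mM KCl and 15% sucrose, given 5 mM EDTA for 10 minutes, and halved. One half will receive 50 µM PMA. Both will spend 10 minutes in darkness and 40 minutes shaking gently on ice, 0.5 cm from 470 nm LEDs. Water lysates will be assayed for a 579 bp 16S target.

Assuming doubling per cycle, the membrane-intact fraction is 2^(−ΔCt), where ΔCt = Ct(with PMA) − Ct(without PMA). Known live/dead mixtures will calibrate this estimate, which includes any dead cells whose membranes remain sealed.

The temperature series will begin once unheated cells give a ΔCt near zero and cells killed at 70°C for 10 minutes give at least 10.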